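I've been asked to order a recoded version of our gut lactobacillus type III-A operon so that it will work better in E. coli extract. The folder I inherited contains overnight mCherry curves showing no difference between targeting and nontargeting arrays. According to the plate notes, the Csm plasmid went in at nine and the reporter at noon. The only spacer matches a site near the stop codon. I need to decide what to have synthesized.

Before buying anything, I need to know whether this operon is actually failing. That three-hour gap would help Cascade, but it can wipe out Csm repression. My first job is a repeat with all the DNA added together. I'll also make guides near the transcript's beginning, since the late site could be hiding activity too. Evidence on position is thin, so I'll run the old spacer alongside them. If background-subtracted fluorescence falls reproducibly below the nontargeting control, I can keep our operon. Otherwise, I'll call it inconclusive and try more early sites.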